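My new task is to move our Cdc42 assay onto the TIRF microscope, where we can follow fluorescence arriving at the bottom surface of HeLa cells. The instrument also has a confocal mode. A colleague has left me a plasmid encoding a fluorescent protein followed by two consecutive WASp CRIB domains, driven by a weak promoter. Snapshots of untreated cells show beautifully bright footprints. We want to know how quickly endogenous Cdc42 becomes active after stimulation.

Those bright footprints need explaining before I time anything. Back-to-back WASp CRIB domains localize to the plasma membrane in unstimulated cells, and a weak promoter does not stop them. In TIRF, this would look like excellent signal while raising my baseline and probably shrinking the available rise. I cannot read it as Cdc42 activity.

TIRF also excites cytosol near the glass, so I need sections through the cell to judge. That check is worthwhile because the effect is known only qualitatively, for one construct, and enhanced lipid binding is just a possible explanation.

First, I will make three other reporters. One has a single CRIB on a monomeric tag, one has the fluorescent protein between two CRIBs, and one has a single CRIB on dimericTomato. The last two improve on the single domain's relocation while partly avoiding the resting membrane signal.

Next, I will compare untreated cells with a free fluorescent protein control in confocal mode. Any design that strongly outlines the cell is out.

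For those remaining, I will keep expression low so that unbound reporter does not mask the change, bring the ITSN1 catalytic region to the membrane with rapamycin, and film for about five minutes. Background-corrected confocal intensities give cytosolic depletion as 100 × (1 − after/before). The dimer should lose roughly 30%, about twice as much as the single domain. The membrane-to-cytosol ratio must also climb, and a membrane marker will reveal spreading or movement toward the glass.

Finally, I will recruit Rac and Rho activators and check binding to constitutively active GTPases held in the nucleus, using mitochondrial anchors for reporters excluded from it. The dimer can bind overexpressed active Rac1, so an N-WASP CRIB sandwich is my alternative if Rac discrimination becomes essential. Either might detect Cdc42's nearest relatives.

The TIRF timing can then begin, most likely with the dimer.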